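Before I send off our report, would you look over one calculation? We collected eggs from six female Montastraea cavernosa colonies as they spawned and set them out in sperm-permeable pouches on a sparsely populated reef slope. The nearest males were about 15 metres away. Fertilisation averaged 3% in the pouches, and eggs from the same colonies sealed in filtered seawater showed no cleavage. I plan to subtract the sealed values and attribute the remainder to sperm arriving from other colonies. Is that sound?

Your eggs came from females of a species with separate sexes. Low fertilisation becomes ambiguous in self-compatible hermaphrodites, whose eggs are collected with their own sperm. There, selfing can escape sealed controls, and larvae need genotyping. Your donors release no sperm, so that cannot happen here.

Go ahead with the subtraction. The sealed eggs give no sign of sperm picked up during collection or of cleavage without sperm. Calculate pouch minus control for each female, and report the 3% as fertilisation by other colonies, with a confidence interval across the six females.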